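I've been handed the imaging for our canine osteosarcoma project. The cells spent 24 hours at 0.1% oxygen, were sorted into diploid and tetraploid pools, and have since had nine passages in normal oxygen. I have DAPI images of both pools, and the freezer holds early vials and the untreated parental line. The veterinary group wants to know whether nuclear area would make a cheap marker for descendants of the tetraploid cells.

My first thought was to set a size cutoff from the diploid pool. But that pool went through the chamber too, and its label is nine passages old. Diploids sorted after severe hypoxia can later develop nuclei as large as their tetraploid siblings', while never-hypoxic diploids keep their size. Doubling nuclear volume at constant shape gives about 1.6 times the area, and I could miss all of that if my baseline has grown too. So above all I need a never-exposed reference at matching passage.

I'll thaw the parental line, expose half, and sort diploids and tetraploids from each half. A cell cycle reporter will keep diploid G2/M cells out of the tetraploid G1 gate. I'll check purity and repeat the sort independently, because a few stray tetraploids taking over would look like conversion.

Next I'll image the four fractions and the parental line straight after sorting and at passages three, six, and nine. For the existing images, unexposed parental cells stained and imaged the same way are my fallback reference.

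Each nucleus gets the score log2(area / median area of passage-matched, unexposed diploids). I'll choose one set of bins from the pooled scores, with room for large nuclei in both exposed pools, then report each median ratio and the share above the reference's 95th percentile.

Before interpreting anything, I'll check that the reference stayed put. If the exposed pools overlap, their early images will tell me which moved. Overlap alone wouldn't show that the sort failed or that the tetraploids reverted. Chromosome counts at passage nine will establish actual ploidy, and anyone needing exposed diploids should take early cells and verify them.

Support for this drift comes from a single Ewing sarcoma line, so dog cells may differ. The time course will tell me. If they do drift, large nuclei won't identify which pool a cell came from.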